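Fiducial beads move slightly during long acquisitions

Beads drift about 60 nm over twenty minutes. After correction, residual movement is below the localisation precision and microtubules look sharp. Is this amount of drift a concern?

No, 60 nm over twenty minutes is ordinary drift for localisation microscopy, and it usually comes from thermal settling of the stage and sample holder. What matters is the error left after correction. Yours is below the localisation precision and the microtubules are sharp, so the correction is working and you can use the data.

Residual drift adds to localisation error roughly in quadrature, so it costs little resolution once it is comfortably the smaller of the two. For example, a 3 nm residual with 10 nm precision gives a combined uncertainty of about 10.4 nm.

I would keep the current setup and make a few habits routine:

1. Keep at least three to five unsaturated beads in the field. Averaging their tracks reduces noise and lets you spot and exclude a loose bead that moves differently from the rest.
2. When you report the residual, measure it on a bead left out of the correction. Beads used to calculate the drift give a slightly optimistic figure.
3. Use the focus lock if you have one, since lateral correction cannot compensate for defocus. For 3D data, correct and report axial drift as well.
4. Let the mounted sample settle for ten to fifteen minutes on a microscope that has already warmed up. Drift is often fastest just after loading, and you can spend that time choosing fields.
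5. Save the drift trace with each dataset, and give the correction method, residual and localisation precision in your methods.

If a field has too few usable beads, redundant cross-correlation on the localisations themselves generally works well for microtubules, starting with bins of about 1,000 to 2,000 frames.

It would only be worth revisiting this if you began to see sudden jumps, beads that disagree or doubled filaments in corrected images. In that case, check the sample clamping, bead attachment and draughts first. Otherwise, carry on acquiring as you are.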